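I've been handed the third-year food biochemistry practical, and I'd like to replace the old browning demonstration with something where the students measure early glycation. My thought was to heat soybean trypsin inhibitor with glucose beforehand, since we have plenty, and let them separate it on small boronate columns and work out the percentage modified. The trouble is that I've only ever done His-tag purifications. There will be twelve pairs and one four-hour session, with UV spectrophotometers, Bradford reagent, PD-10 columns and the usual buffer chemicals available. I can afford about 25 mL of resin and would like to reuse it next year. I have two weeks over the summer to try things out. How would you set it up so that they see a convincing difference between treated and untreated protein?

Your plan should work, and it runs much like a His-tag purification with sorbitol replacing imidazole. I'd give each pair two 0.8 mL gravity columns of m-aminophenylboronic acid agarose, leaving about 5 mL for trials. Use purified Kunitz inhibitor if possible, since crude preparations can contain glycoproteins that bind.

In week one, incubate 10 mg/mL protein with 0.5 M glucose in 0.1 M phosphate, pH 7.4, sterile filtered, at 50 °C. Sample at 0, 1, 2 and 4 days, alongside a control heated without glucose. Choose the earliest time giving roughly 30 to 60% bound, with the control ideally below 10%. If it clouds or browns, try 37 °C for a week. In week two, prepare about 50 mg of each, rehearse and freeze aliquots.

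Remove the free glucose beforehand, because it competes for the resin. Use thorough dialysis or two PD-10 passes, finishing in loading buffer: 100 mM ammonium acetate, pH 8.5. Many recipes use 250 mM plus MgCl2, but with an acidic protein like yours, extra salt can make the control stick too. Check the pH on the day, and avoid Tris, which also competes.

Students equilibrate with 5 mL, load 1 mg in 0.25 mL and wait ten minutes. They collect four 1.5 mL washes, then three 1.5 mL fractions with 400 mM sorbitol in the same buffer, as less can leave protein behind. They read A280 against matching blanks in UV-transparent semi-micro cuvettes. Percentage bound is summed eluate absorbance divided by the total for all fractions, times 100, and estimates molecules carrying at least one accessible sugar. Have them check recovery against the load too. Allow about three hours.

If treated protein binds poorly in your trials, rerun the flow-through on fresh resin. Further binding suggests overloading, so load less. Otherwise, desalt again, then try longer glycation. Your protein and resin may need more salt, but keep an increase only if the control stays low. If the control binds heavily, lower the acetate as far as results stay repeatable, or pass the stock through boronate before glycating it.

Afterwards, wash with 0.1 M acetic acid and then water, and refrigerate the columns in 20% ethanol for next year.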